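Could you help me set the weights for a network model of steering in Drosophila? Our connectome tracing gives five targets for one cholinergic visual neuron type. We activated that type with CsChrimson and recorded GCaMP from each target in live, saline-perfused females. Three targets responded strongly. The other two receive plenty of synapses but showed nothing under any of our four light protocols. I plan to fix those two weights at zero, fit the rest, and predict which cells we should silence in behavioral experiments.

Your two zeros belong to well-connected cells that were recorded only with the brain's inhibition operating. Inhibition can conceal an input completely across light protocols, even while neighboring targets respond. If you fix those weights at zero, the model is bound to predict that those connections do nothing. Retest them before fitting.

1. Record from each silent target's dendrites where the traced synapses cluster. Analyze the axons apart, as they can give an ambiguous answer.
2. In carbogenated saline, deliver 10 ms red pulses at 40 Hz for 5 s, four times, 20 s apart. Use a responsive target to confirm stimulation. Those three need no drugs.
3. Run the essential comparison by incubating for 15 minutes in 150 µM picrotoxin and 50 µM CGP54626, then stimulating identically without washing out. This blocks GABA-A, GABA-B and glutamate-gated chloride receptors. Also test the mixture with 300 µM picrotoxin. These are starting doses drawn from one connection. Hold off on tetrodotoxin and excitatory blockers for now.
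4. Expect spontaneous transients, which could put a false link into your model. Treat driverless or retinal-free females identically, along with flies lacking the contact if available, and require responses to follow the light.
5. Take F0 as mean fluorescence between 10 s and 0.2 s before onset, and calculate (F − F0)/F0. Integrate through the train and 1 s beyond, relative to the last prestimulus second.
6. Use one trial average per fly and about 10-20 females per group, all of one mating state. Compare groups by Mann-Whitney tests with Holm correction.

If a target responds only after disinhibition and its controls do not, retain it as a functional pathway that was suppressed during recording, and report both results. Do not fit its drugged amplitude on the same scale as the drug-free ones. The experiment also cannot show that transmission is direct, where the inhibition acts, or that behavioral state controls it.

If a target stays quiet, mark its weight as uncertain, and see whether your silencing predictions change with and without it.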